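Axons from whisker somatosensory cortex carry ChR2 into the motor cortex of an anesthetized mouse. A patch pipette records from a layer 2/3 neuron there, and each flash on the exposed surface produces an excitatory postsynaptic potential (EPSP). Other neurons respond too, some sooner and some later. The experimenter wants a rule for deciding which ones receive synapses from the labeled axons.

Most people would reach for tetrodotoxin plus 4-aminopyridine, assuming that release needs rescuing as in slices. But consider how each EPSP arises. An indirect one requires an intermediate neuron to spike. A direct one requires only terminal release, which strong light, about 20 mW, sustains in vivo without spikes. Hence 1 mM topical tetrodotoxin alone, once current-evoked firing stops, leaves just the direct EPSPs, making the convulsant 4-aminopyridine unnecessary. Relaying also takes time. Therefore, find the pre-drug latency separating surviving from abolished responses, around 5 ms, and, if separation is clean, classify subsequent cells by latency under identical light.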